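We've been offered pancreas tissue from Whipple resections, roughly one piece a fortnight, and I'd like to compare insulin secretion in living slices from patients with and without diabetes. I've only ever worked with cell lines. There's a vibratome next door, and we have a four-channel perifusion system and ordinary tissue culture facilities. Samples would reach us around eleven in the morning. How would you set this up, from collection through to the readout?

I'd slice on the day of surgery and perifuse the next afternoon, about 24 hours later. Cutting temporarily blunts the glucose response, and a few hours of washing don't seem to restore it. Learn on mouse pancreas, then allow three human specimens for piloting, including the rest time, since the optimum isn't settled.

- Arrange ethics approval, consent and human tissue biosafety first, including for the borrowed vibratome. Record HbA1c, diabetes duration, medication, BMI, chemotherapy and ischemia time.
- Ask the pathologist for about 1 cm³ of soft, tumor-free tissue near the neck margin. Transport it immediately in ice-cold buffer.
- Use HEPES-buffered Krebs with 3 mM glucose and 0.1 mg/mL soybean trypsin inhibitor, since acinar enzymes digest slices. Add 0.1% BSA for perifusion.
- Trim off fat and fibrous tissue, cut 3 mm blocks, blot, and embed in 3.8% low-melting-point agarose at 37°C. Slice cold at 120 to 150 µm and about 0.1 mm/s, allowing three hours.
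- Rest slices at 30°C in shallow medium with 5.5 mM glucose and trypsin inhibitor, changed every 8 to 12 hours. Ideally use dishes with a gas-permeable base, since slices submerged on membrane inserts can become hypoxic. Check a spare with a live/dead stain.
- Run four replicate chambers with three slices each, mixing blocks because islet density varies. Perifuse at 37°C and 100 µL/min, washing for 60 to 90 minutes in 3 mM glucose.
- Collect fractions every one to two minutes through 3 mM glucose for 10 minutes, 16.7 mM for 30, 3 mM for 20, and 30 mM KCl for 5.
- Extract slices in acid ethanol, freeze everything, and measure insulin by ELISA, testing dilutions first.

Report basal, first-phase and second-phase secretion (or total stimulated release if the phases aren't distinct) both in absolute terms and relative to content, since diabetes can lower content itself. If overnight survival is poor, check oxygenation and add aprotinin and chymostatin at 10 µg/mL each. Failing that, perifuse the same day after a few hours' rest, accepting that this probably understates function. Keep timing identical across donors.

Each patient counts as one replicate, so expect at least a year to reach eight to ten per group. Fix an adjacent piece to score fibrosis, and distinguish longstanding from recent diabetes, which the tumor itself can cause.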